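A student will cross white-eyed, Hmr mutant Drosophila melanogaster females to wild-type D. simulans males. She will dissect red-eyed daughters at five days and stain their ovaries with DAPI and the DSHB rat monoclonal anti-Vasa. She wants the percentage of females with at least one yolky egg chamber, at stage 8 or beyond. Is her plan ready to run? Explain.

Model answer: Non-virgin mothers are the usual worry, but daughters sired by white-eyed stockmates would not have red eyes. More interestingly, one selective probe faces two forms of its target, and an unrecognized form reads as absent. Likewise, sequencing that captures only phosphate-bearing RNA ends overlooks hydroxyl ones.

This monoclonal misses simulans Vasa, the only form detectable in such hybrids from the germarium through stage 3. Scoring germaria would therefore require an antibody validated against both species.

However, she is counting only much later chambers, which are unmistakable from their size, yolk and large nurse cell nuclei. Dark germaria cannot move any female between categories. She should run the plan unchanged and divide females with a yolky chamber by all females dissected.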